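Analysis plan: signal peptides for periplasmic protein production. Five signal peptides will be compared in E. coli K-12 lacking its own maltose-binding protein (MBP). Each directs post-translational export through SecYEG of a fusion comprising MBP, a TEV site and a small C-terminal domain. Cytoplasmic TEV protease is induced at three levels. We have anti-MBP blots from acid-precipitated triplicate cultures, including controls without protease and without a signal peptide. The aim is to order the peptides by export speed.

These band patterns arise from a race in which each fusion molecule is either cut in the cytoplasm or exported first. The intact band records that race only if cutting ends at export. In peroxisomes, which admit folded proteins with their partners, protease can probably accompany its substrate and keep cutting, so one must image where the released fragment ends up. SecYEG, however, passes unfolded chains and cannot carry a bound, folded protease. We will therefore analyse the blots in the standard way.

For each lane, we will subtract background and calculate intact/(intact + cleaved), using exposures within the linear range. The control without protease should show essentially no cleaved product. The control without a signal peptide should be almost completely cut, showing that little intact fusion persists in the cytoplasm.

Among induction levels that pass this check, we will choose one that leaves both bands measurable and confirm that protease abundance matches across strains. We will report each peptide's mean and replicate spread, with higher intact fractions indicating faster export.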